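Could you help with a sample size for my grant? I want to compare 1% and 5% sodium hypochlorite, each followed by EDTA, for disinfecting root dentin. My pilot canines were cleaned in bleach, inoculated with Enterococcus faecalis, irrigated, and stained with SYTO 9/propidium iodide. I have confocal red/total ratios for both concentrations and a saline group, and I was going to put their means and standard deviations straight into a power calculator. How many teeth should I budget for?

Hold off, because your effect size may partly reflect damaged dentin. Hypochlorite attacks collagen, EDTA worsens the erosion, and even sterile dentin can then glow red in a gradient resembling bacterial death. Your stronger solution may add more of this background, leaving you with too few teeth to detect the true difference. The bleach cleaning may also have affected every group. Support for this artifact is thin and largely descriptive, so check it in a fresh pilot.

1. Use new teeth and drop the bleach, since washing or thiosulfate will not rescue the old ones. File with saline, open the tubules with the briefest effective exposure to sonically activated 17% EDTA, and finish with ultrapure water.

2. Run bacteria-free roots through each concentration plus EDTA. Match microscope settings, depths and root levels to see how much red each regimen produces alone. Saline cannot tell you that. Keep untreated roots too, both inoculated and sterile.

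3. Zoom in and score bacteria inside tubules, ignoring matrix haze and rings. Your bacteria-free roots should score near zero. If you cannot tell the signals apart, call the images confounded and power the grant on culture counts.

4. Trace the dead zone on coronal, middle and apical cross-sections, and subtract the canal area. Do the same for green colonization in inoculated controls. Sclerosis makes single depth readings depend on direction.

5. Split each section into 16 equal wedges, and record what share of readable wedges hold green survivors where irrigant reached.

6. Fit concentration, level and sclerosis grade with a random tooth intercept, logging skewed areas and treating wedge counts as beta-binomial. Compare like levels, as coronal areas can be roughly triple apical ones.

Then simulate from those models to find how many teeth detect the smallest worthwhile difference. Present both outcomes as exploratory, particularly beyond straight canals and single-species biofilms.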